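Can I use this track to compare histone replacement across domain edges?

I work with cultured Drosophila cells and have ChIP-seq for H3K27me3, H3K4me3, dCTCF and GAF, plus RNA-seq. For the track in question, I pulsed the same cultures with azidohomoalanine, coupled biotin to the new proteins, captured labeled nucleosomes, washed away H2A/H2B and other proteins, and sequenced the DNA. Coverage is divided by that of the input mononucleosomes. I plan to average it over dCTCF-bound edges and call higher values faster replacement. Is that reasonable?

Yes, go ahead and read higher values as faster replacement and lower values as slower. Trouble at these edges arises when turnover is inferred from H3.3 abundance. Low-salt H3.3 peaks at dCTCF-bound boundaries even though turnover there is locally low, while the two agree at GAF sites. Your protocol is CATCH-IT, which captures newly made histones directly, so that proxy never enters your analysis.

The ordinary workflow will do.

1. Position the edges from input-normalized H3K27me3 in 200 bp bins. For each bin, take the mean signal to its left (L) and right (R), floor both above zero, and compute T = (L − R)/√min(L, R). Use 4 kb windows to pick candidates that exceed a threshold derived from randomly resampled bins. Refine each to the bin with the largest |T(4 kb) × T(600 bp)|. A cell line suits this method, which needs crisp transitions.

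2. Put the silent side on the left throughout. Your H3K4me3 and RNA-seq should then be higher on the right.

3. Classify edges by which proteins bind within 1 kb, so that different behaviors are not averaged away. Keep dCTCF sites elsewhere in the genome as a comparison set.

4. Plot the mean labeling ratio for each class, with input nucleosome density underneath, and compare the region around the bound protein with its flanks. GAF sites should show elevated labeling, which makes them a handy positive control.

5. State your normalization in the legend. Sparse nucleosomes can lower raw labeling coverage, but dividing by input mononucleosomes already addresses that. Just make sure the input has adequate coverage at the center.

Report the outcome as average relative turnover for each class in your cell line. It will not establish how any single edge behaves or why a boundary forms there.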